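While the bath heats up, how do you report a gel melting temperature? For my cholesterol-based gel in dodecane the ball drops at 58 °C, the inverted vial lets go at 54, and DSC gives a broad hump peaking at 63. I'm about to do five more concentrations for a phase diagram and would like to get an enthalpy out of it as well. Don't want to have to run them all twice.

I'd use the falling ball for the whole series and report "Tgel = 58 °C (falling ball)", with the concentration, heating rate, ball size and mass, and vial diameter. Your three values are consistent: inversion and the ball mark when the network stops bearing a load, while DSC follows the fibres dissolving, which continues afterwards.

Use identical sealed vials, fill heights, balls, cooling and ageing times. Heat at 1 °C/min or slower, reading the temperature in a matching vial of dodecane. Space the concentrations over at least a threefold range, and put duplicates in the same bath. Record the gelator and solvent masses now, plus the temperatures at which the ball starts sinking and lands, using one endpoint consistently.

For the enthalpy, plot ln(mole fraction of gelator) against 1/Tgel in kelvin. The slope is −ΔH/R. Call it an apparent van 't Hoff enthalpy, since it assumes ideal solution behaviour and that collapse marks complete dissolution. Stay comfortably above the minimum gelling concentration, where the ball falls early.

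As a cross-check, integrate your existing DSC hump per mole of gelator, expecting only rough agreement. Save a little of each gel so any further DSC needs no new batches.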